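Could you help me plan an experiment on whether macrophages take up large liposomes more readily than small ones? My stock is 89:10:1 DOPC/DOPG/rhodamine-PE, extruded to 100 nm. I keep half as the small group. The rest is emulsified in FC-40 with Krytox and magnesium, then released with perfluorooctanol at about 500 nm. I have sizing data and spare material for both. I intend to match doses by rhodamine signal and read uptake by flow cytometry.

Match the membranes first, or you will be changing charge along with size. The emulsion route carries DOPG through about three times as efficiently as DOPC or dye. Your large liposomes could thus contain about 25% DOPG, and a more negative surface can itself alter uptake.

1. Analyze the stock and large liposomes by LC-MS with internal standards. Calculate large/stock for each lipid's standardized signal, and express it relative to DOPG.
2. Prepare a separate stock for the large group. Divide each desired percentage by that relative retention, then rescale the total to 100. A threefold difference implies about 3.6% starting DOPG.
3. Make batches on either side of this estimate, which has not been validated, and check that enough vesicles form.
4. Select a batch whose measured composition matches the small group. Compare zeta potentials in one buffer as a secondary check, since residual surfactant or magnesium may affect them.
5. Dose by directly measured lipid, and scale cell fluorescence by each preparation's fluorescence per mole of lipid.

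If the compositions will not match, extrude both groups and accept looser size control.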